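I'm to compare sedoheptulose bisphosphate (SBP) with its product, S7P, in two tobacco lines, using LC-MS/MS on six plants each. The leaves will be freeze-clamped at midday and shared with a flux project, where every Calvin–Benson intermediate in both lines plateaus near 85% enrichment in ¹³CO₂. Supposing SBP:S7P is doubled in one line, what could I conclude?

I'd be treating an entire peak as working metabolite. That exaggerates the amount whenever idle material registers too. It happens in cassava and maize, where much of the apparent SBP stays unlabelled, perhaps as a separate pool or another compound, and standards can't expose it.

For that to mislead me, though, SBP would have to level off well below its neighbours. Here it labels just as they do, in both lines and under my own conditions. The active pool accounts for essentially the whole peak.

So I'll use total SBP and report the ordinary ratio. A doubling would suggest a shifted balance between SBPase and the surrounding enzymes, though it wouldn't establish that SBPase controls assimilation.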